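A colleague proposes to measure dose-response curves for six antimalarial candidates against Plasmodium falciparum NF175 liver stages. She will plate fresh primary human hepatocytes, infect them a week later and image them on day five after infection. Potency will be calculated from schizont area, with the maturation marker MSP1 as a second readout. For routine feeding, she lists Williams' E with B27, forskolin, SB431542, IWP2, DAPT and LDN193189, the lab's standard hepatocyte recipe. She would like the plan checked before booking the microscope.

The medium needs revising before this goes ahead. An area-based potency assay depends on good growth in the drug-free wells, since every curve is scaled to them. In human hepatocytes cultured for about a week before infection, the five-compound recipe poorly supports P. falciparum schizont size as well as number. She would be measuring inhibition against controls that already grow poorly. IWP2, SB431542 and DAPT each improve on the base medium individually, but that does not carry over to the complete recipe.

She should keep the serum-free Williams' E with B27 and add only 0.5 µM IWP2. This increases schizont size, DNA content and MSP1, covering both her readouts. It brings no clear increase in numbers, so a count-based version of the assay should use either 10 µM SB431542 or 5 µM DAPT instead.

IWP2 should go on the day after plating, with fresh medium daily. At infection, she should pause it for three hours while inoculating in medium containing 10% heat-inactivated human serum. She should then return to B27 medium with IWP2 and keep up the daily changes until imaging. The drug dilutions and vehicle controls belong in that same medium, with solvent matched, because holding infected cultures in conventional serum-containing medium forfeits the IWP2 benefit.

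Is this sure to work? She can rely on IWP2 to give larger, more mature schizonts than the base medium in this system, and that effect holds across several parasite strains. The improvement is partial, and 0.5 µM is a working concentration that may not be the best one. Adding DAPT as well, in the hope of gaining numbers, would only be something to try, as the performance of that pair isn't established. She would need to run it beside IWP2 alone with one donor, one parasite batch and matched solvent, then compare size and number per well on day five.

I recommend approving the plan with IWP2 as the sole additive to the B27 medium.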